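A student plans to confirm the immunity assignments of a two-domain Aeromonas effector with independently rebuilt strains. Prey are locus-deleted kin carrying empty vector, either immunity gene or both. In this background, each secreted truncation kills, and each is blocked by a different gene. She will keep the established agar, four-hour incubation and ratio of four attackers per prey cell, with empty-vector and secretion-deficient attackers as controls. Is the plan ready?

The producer's species is serving as its own test organism, which sometimes conceals an activity. For unknown reasons, kin can survive a functional domain without the matching immunity protein, so that neither member of the pair registers.

Such concealment requires at least one domain to leave the prey unharmed. Here both kill kin under the chosen conditions, and their protectors can be told apart. Self-competition therefore resolves both pairs, and foreign prey are unnecessary for the map.

The plan is ready. She should run it as written and compare log-transformed prey counts, expecting one gene to protect against each truncation and both to be needed against the full effector.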